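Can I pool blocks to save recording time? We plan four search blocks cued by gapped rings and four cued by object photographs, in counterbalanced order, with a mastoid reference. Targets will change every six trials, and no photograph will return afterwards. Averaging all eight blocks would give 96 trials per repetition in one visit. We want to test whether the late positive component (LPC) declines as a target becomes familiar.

Most people would worry that fatigue will affect one block type more, but your counterbalancing takes care of that.

The larger assumption is that a time window holds the same response whatever you show. Averaging improves an estimate when its ingredients measure one thing. If they are different signals moving in opposite directions, it erases both, and collecting more only makes the misleading average more precise.

Your rings should give an LPC whose voltage drops with repetition. Photographs tend to give a frontocentral negative slow wave at the same latency, and as that diminishes, voltage goes up. Nobody knows which property of the pictures is responsible, and the evidence is still slim. Pooled, your blocks could suggest that repetition does nothing. Split, but both labelled LPC, they could suggest that photographs take more effort with practice.

Budget enough trials to analyse each stimulus type alone, even if that means a second visit or dropping one type. Within each, apply a 200 ms pre-cue baseline, average over repetitions, and inspect Fz, Cz and Pz alongside a 475–700 ms scalp map. Reserve the name LPC for a centroparietal positivity. If the photographs show a sustained frontocentral negativity, score its signed mean at Cz, where a rise means a smaller component. Measure the N2 at 200–250 ms and the N400 at 350–450 ms separately. If you still need more trials per average, merge presentations three to six within a stimulus type, leaving the first and second on their own.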